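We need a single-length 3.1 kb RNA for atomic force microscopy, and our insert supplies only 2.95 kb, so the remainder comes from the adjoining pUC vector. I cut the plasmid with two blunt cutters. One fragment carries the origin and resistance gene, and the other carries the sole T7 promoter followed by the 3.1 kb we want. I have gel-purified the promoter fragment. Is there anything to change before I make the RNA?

Go ahead with standard run-off transcription from that fragment. Vector sequence is a known concern when the transcribed stretch includes a pUC-type origin, which can cut short around half of T7 transcripts. Your digest put the origin on the other fragment, so the 150 vector bases you kept give no reason to reclone.

Make a pilot batch, remove the template with DNase, and look for a single 3.1 kb band under denaturing conditions. If that routine check passes, prepare the full batch and clean it up for imaging.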